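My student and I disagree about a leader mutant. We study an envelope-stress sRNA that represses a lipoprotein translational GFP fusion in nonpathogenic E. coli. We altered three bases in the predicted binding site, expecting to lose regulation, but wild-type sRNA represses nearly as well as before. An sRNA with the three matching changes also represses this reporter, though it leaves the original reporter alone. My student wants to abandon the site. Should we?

Keep it. Your mutant sRNA may be using the site you altered while the wild type uses a second, untouched site through the same segment. Changing one site cannot then switch specificity.

Look for complements to the 10–15 sRNA bases spanning your changes throughout the leader and early coding region. Exclude the known site from a fresh prediction, check visually, and accept wobble pairs and weaker matches.

If another site emerges, align it with the sRNA and compensate the three opposing positions, protecting translation signals and folding. Make that change both alone and on top of your existing one. Run all four reporters with vector and each sRNA, dividing each reporter's vector fluorescence by its fluorescence with sRNA.

Redundancy predicts that both single-site reporters will respond to both sRNAs, while the double responds only to the mutant. Test that preference by gel shift on the double-mutant RNA. If there is no second match, or the double fails to switch, revisit the folding, the predicted pairing and possible indirect effects.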